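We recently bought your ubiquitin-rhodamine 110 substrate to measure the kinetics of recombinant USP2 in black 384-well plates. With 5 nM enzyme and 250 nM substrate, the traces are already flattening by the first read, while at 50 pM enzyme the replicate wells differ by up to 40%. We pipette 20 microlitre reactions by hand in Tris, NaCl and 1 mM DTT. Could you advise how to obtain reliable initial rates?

At 5 nM the enzyme is probably consuming the substrate before you start reading, while at 50 pM the scatter most likely reflects enzyme sticking to plastic. Add 0.01% Tween-20 and 0.1 mg/ml BSA to the buffer, including every enzyme dilution, and use non-binding plates and low-binding tubes. Add DTT fresh, at 1 to 5 mM.

Next, run a twofold enzyme series from 1 nM to about 30 pM with 250 nM substrate. Choose a concentration where rate is proportional to enzyme and you get at least ten readings before 10% of the substrate is consumed.

Combine 10 µl each of twofold enzyme and substrate stocks, both at reader temperature, using a multichannel and reverse pipetting to avoid bubbles. Start only one or two columns at a time, spin briefly, and read every 15 to 30 seconds at about 485 nm excitation and 535 nm emission.

Include substrate-only blanks and a fully digested well to set the gain and convert fluorescence to concentration. This also reveals detector saturation, which can mimic a plateau. If scatter remains above about 10%, add excess enzyme to finish the reactions. Unequal endpoints indicate substrate pipetting errors or bubbles, which 40 µl reactions should ease, while equal endpoints point to enzyme delivery or stability.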